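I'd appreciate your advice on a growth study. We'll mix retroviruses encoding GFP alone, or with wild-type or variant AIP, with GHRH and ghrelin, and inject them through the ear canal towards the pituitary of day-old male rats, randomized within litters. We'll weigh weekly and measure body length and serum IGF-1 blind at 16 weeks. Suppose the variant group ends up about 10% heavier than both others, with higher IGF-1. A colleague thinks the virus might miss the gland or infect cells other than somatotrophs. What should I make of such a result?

Let's put the three groups side by side and cross out what they share. All receive the same needle injury, hormones, viral backbone and GFP. Randomising males within litters balances maternal care and litter size. The wild-type group also controls for a larger insert and extra AIP, leaving the variant sequence as the main difference.

Now suppose the injection misses, as some probably will. Misses should occur equally in all groups, and an untransduced animal should grow like a control. That shrinks a real difference, but it cannot readily create a heavier group with higher IGF-1. Unequal titres have a similar limitation, since to manufacture this pattern both control preparations would have to stunt growth by about the same amount while the variant preparation spared it.

Infection of other cells deserves a separate look, because a variant-specific effect elsewhere would not cancel. Some neighbouring cells will certainly be infected. However, they would have to raise circulating IGF-1 and whole-body growth months later. Scattered ear or connective tissue cells have no obvious way of doing that, and a local injection is unlikely to transduce much of the liver. Conventional retroviral vectors also require dividing cells, which largely excludes hypothalamic neurons and favours the proliferating neonatal pituitary, where GHRH stimulates the somatotroph lineage. Those cells provide a direct route from disturbed AIP function to growth hormone and IGF-1.

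We should read the result as good evidence that the variant promotes growth through the GH–IGF-1 axis, most likely by acting in somatotrophs, especially if body length rises too. Because the rats retain their own AIP, it suggests interference with the normal protein or a gained activity. Staining pituitaries for GFP and growth hormone at the end would confirm the location, but your colleague's concern does not overturn the finding.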